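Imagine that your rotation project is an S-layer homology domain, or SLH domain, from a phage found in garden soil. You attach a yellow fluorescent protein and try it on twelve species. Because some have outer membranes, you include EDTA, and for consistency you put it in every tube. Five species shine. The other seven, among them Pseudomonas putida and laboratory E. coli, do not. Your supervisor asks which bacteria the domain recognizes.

For those seven, you cannot yet say. EDTA opens the envelope by damaging it. Lipopolysaccharide comes away, S-layers are disrupted, and your ligand may leave with them. This can affect Gram-positives too, but Gram-negatives fool us most easily. We know that SLH domains mainly bind polysaccharides attached to peptidoglycan, so a dark E. coli seems to need no explanation. Yet an SLH domain can label intact E. coli.

Here is the step to remember. Split every culture, even the ones you are sure will fail, and leave half without EDTA. That half tells you about the native surface.

Begin with washed cells in exponential growth. Give both halves about 0.16 µM probe in 50 mM Tris-HCl at pH 7.4, and give one half 10 mM EDTA. After an hour at 37°C, wash twice.

Run the tag by itself, and check surprising positives with a binding-site mutant. Changing the conserved motif arginine to alanine is a sensible choice, but confirm that host labeling disappears, because not every nearby substitution works. Then use phase contrast to count only intact cells, as debris can glow.

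Now read your pairs. If only the untreated half labels, binding is EDTA-sensitive and the species goes on your list. If both label, an anchored ligand is plausible, though it need not be the same ligand twice. If EDTA brightens the cells, suspect covered or occupied sites. If neither labels, report no detectable binding to that strain.

Did a lost signal mean lost ligand or missing cations? Pretreat with EDTA, wash, restore the cations and stain. A returning signal points toward cations. Test killing separately, because labeling does not reliably predict it.

The evidence here is qualitative and covers one domain, and the surface ligands remain unidentified. Only your own pairs will show whether your probe behaves this way.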